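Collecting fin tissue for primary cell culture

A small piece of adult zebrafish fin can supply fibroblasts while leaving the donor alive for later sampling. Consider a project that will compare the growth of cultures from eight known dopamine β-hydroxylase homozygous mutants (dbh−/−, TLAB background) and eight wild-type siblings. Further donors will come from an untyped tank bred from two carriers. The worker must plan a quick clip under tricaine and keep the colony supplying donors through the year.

It is natural to give every donor the customary 0.16 mg/ml tricaine, since the mutants reach adulthood as readily as their siblings. Yet adult homozygotes often die after a clip at that concentration and survive one at 0.08 mg/ml. This knowledge rests on informal experience with one allele on TLAB, so the procedure includes its own check.

First, anesthetize the known homozygotes at 0.08 mg/ml. Lay out instruments and culture dishes beforehand to keep exposure short, and handle the animals gently. A satisfactory dose leaves the fish unresponsive during the cut and allows it to recover and survive.

Second, assume that about a quarter of the untyped tank is homozygous. At its next scheduled genotyping, use 0.08 mg/ml from the outset. Whether this is enough for the siblings remains to be shown, so verify anesthesia before every cut. Write down depth, time in the bath, recovery and any deaths while genotypes are still unknown, and then sort the records by genotype. A good outcome justifies starting at the half dose with later groups that might contain homozygotes. Ordinary wild-type stocks stay on the standard dose.

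Third, record deaths by genotype during and soon after routine matings, when homozygotes are also occasionally lost, again on anecdotal evidence. If their losses exceed those of siblings, try propagating the line through heterozygotes first. Keep spares and minimize handling when homozygotes must be bred. The value of these measures has not been demonstrated.

Why should a normally developing fish die after a routine dose? Nobody knows. Nor is the exact limit of its tolerance known, so an intermediate dose, a longer procedure or a substitute anesthetic cannot be presumed safe.

Adopt the half dose for donor clips if it anesthetizes adequately and the homozygotes live. If anesthesia is too shallow, or losses concentrate among homozygotes, suspend collection until a veterinarian has reviewed the anesthetic and handling.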